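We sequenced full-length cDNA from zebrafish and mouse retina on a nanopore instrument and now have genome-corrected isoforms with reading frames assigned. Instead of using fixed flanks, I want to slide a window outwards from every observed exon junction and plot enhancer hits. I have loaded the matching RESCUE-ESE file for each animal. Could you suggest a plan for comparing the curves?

Your two curves would come from different motif files, and one is the zebrafish list. Its hexamers are mostly high in C and low in A, and encode amino acids that become rarer towards fish junctions. Your fish curve could flatten or invert for that reason alone, whatever the sequencer, window or baseline.

Start by tabulating bases in the shared and unshared motifs beside coding sequence and verified enhancers, which tend to be A-rich.

Then collapse isoforms to unique internal exons, trim to full codons and halve them. Fit amino acid frequency against distance for codons 2 to 34 at either end, splitting the three six-codon amino acids into their two blocks. For each file, count codons in all frames and convert group totals to z-scores against random sets drawn at genomic codon frequencies. You want a negative rank correlation between scores and slopes.

If fish and mouse slopes match but the fish file correlates positively, draw both curves with human hexamers, then with shared ones. Neither substitute is established in fish, so run that correlation on them first. Plot matches per hexamer window, keeping fish-only motifs in a separate panel.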